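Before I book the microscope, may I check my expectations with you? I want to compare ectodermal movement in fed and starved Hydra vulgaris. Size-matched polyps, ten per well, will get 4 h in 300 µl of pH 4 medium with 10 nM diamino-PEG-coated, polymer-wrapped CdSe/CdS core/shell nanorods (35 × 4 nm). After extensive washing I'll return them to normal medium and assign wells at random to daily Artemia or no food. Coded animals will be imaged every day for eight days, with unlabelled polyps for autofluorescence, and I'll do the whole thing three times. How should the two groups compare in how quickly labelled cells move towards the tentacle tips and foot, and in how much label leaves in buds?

At pH 4 the amino groups make the rods positively charged, so ectodermal cells bind them and take them into vesicles. After washing, the label travels with those cells, which are pushed towards the extremities and into buds as the body column grows. Feeding drives that growth.

Could cadmium be slowing the very flow you want to measure? It would have to escape in quantity, but it is held in crystals under a polymer coat, the exposure is brief, and only the internalised fraction stays after washing. Both groups also get the same load before randomisation. Erasing the large effect of feeding would take near arrest of growth, which is unlikely with this treatment.

So I'd expect labelled cells to move faster towards the tentacle tips and foot in fed polyps, with tentacle label largely cleared within roughly a week. Starved polyps should show slower but continuing displacement and keep their label longer. Fed animals should also export much more label in buds, while starved ones may finish existing buds but start few others. Go ahead and book.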